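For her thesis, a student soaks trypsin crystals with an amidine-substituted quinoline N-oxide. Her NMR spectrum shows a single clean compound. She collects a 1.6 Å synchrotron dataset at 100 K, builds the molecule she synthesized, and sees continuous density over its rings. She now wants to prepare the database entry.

**Does her spectrum identify the ligand in the crystal?**

No, it identifies the stock. The oxygen can migrate to a ring carbon, apparently during irradiation, though evidence is limited.

**Why is checking for oxygen loss insufficient?**

Loss and migration both empty the original position. She should calculate a simulated-annealing omit map without ligand or site waters, exclude a flip, and find which atom carries oxygen.

**What should she deposit?**

She should deposit the species that map supports, also reporting what she added. If it is unclear, she keeps the N-oxide and states the uncertainty.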